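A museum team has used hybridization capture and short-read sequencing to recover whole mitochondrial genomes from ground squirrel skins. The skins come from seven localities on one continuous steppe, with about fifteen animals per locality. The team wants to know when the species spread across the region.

Two lineages separated for t generations differ at about 2μLt positions, given length L and per-site, per-generation rate μ. An expansion concentrates common ancestors in time, creating a peak in pairwise differences at τ ≈ 2μLt. Two expansions can therefore leave two nonzero peaks.

The single spatial expansion model allows only one. It tends to follow whichever dominates locally and can still pass its fit test, so localities sharing one history can receive very different dates.

Plot each locality's distribution and the pooled one. If two peaks recur, simulate one and two expansions before interpreting τ, and never average across peaks.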